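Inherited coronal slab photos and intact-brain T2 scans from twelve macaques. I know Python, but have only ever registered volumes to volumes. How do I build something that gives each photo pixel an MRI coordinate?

Treat each photo as a volume one slice thick, and first solve for where that plane sits in the MRI. Pixel (u, v) becomes (u × s, v × s, 0), where s is millimetres per pixel, and a 3D rigid transform takes that point into MRI space.

Start with your best animal. Scale the photos from the ruler, mask the cut faces, and confirm order and handedness, remembering that anterior and posterior views are mirrored. Initialise them as parallel planes at the nominal thickness, then search for a shared tilt, offset and spacing. Fitting the stack first stops individual slabs from matching the wrong level.

Sample the T2 on each plane with SciPy's map_coordinates, score with mutual information, and optimise with Powell. Then let each slab move a few degrees and a millimetre or two, freeing scale if there's no ruler or the scans were in vivo. If you need a warp, optimise in-plane and through-plane displacements together at sparse control points, since a 2D warp can't correct depth. With the photo as the fixed image, SimpleITK's transform already maps points in the direction you want, but it uses LPS coordinates whereas nibabel uses RAS.

Check both sides and the midline on overlays, as the hemispheres may have gaped or slid front to back during cutting. If they won't align together, fit each with its own 3D mask and blend the transforms across the midline.

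Save a height × width × 3 coordinate array per photo. Test on synthetic slices from the MRI, then on held-out landmarks, aiming for about 1 mm. For slabs that won't converge, fit manual landmarks in 3D Slicer.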